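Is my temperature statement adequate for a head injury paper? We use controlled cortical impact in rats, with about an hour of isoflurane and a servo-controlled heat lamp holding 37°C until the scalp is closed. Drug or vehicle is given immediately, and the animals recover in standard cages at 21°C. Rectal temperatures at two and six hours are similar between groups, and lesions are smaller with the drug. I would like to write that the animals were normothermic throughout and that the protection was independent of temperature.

Your records support normothermia during surgery, but they leave out the period when the rats were most likely to be cold.

Isoflurane opens skin vessels and suppresses heat production. The lamp makes up the difference until you take it away, and regulation can stay impaired after the rat wakes, even though the gas clears quickly. At 21°C, expect a drop of 2–3°C, to about 34.5°C roughly 45 minutes into recovery. That applies to vehicle animals too. They then rewarm over a few hours, so readings that start at two hours can miss the lowest point completely. Do not assume an injury-related fever will compensate.

Those figures describe hypertensive rats without brain injury. The depth and timing in your model are uncertain, so I would do the following.

1. Implant loggers in a pilot set of sham and injured rats, and sample about every five minutes under your present recovery conditions.
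2. Measure the air next to the cages, since the wall thermostat may not represent it.
3. Repeat the drug comparison with every cage half over a 37°C mat for about six hours, letting the rats choose where to lie.
4. For each rat, calculate the minimum, the time to minimum and the time below a threshold fixed in advance, such as 36°C. Compare treatments and inspect the absolute temperatures. A mean trace will understate the dips because they occur at different times.
5. Record through 24 hours. An occasional rat cools after the mat is removed, in which case you should extend warming.

Similar temperatures in both groups do not settle the matter. Cooling protects the brain and might strengthen a drug's action even when both groups cool equally. That interaction is unproven, but showing the benefit under measured normothermia addresses it. For now, write that temperature was controlled during surgery and was not measured in the first two hours afterward.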